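Implanting one tumour line in several mouse strains is meant to reveal how the host affects growth. A breast cancer line can grow equally well in every strain's mammary fat pad, yet very unequally under the skin. The fat pad possibly supplies support that some hosts otherwise lack.

Calcium imaging is likewise meant to reveal whether the force-sensing channel PIEZO1 responds to a drug. A mutant can be unresponsive at rest but respond fully during stretch, possibly because force exposes another binding site. In both cases, an undemanding test conceals something real.

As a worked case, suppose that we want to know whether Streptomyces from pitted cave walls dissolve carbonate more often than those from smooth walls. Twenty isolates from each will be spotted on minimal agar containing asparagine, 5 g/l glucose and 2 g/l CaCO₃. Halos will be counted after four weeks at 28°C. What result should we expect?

This test also offers a single, generous environment, in which traits shown under hardship can stay hidden. The sugared plate corresponds to the fat pad or resting channel, and carbon scarcity to the skin site or stretch. Expect few halos in either group, with perhaps most dissolvers missed. A real difference between walls could disappear.

The analogy supplies no mechanism, nor does it mean that less food always helps. Glucose suppresses clearing in many cave Streptomyces on minimal agar, for unknown reasons, yet promotes it on dilute nutrient agar.

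Therefore keep the minimal base, and make the primary plate without added sugar. Spot every isolate on the 5 g/l glucose version too, since a few may need it. Include uninoculated plates, and score growth separately from clearing. Compare the walls on each medium, treating the fraction positive on at least one as a lower bound.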